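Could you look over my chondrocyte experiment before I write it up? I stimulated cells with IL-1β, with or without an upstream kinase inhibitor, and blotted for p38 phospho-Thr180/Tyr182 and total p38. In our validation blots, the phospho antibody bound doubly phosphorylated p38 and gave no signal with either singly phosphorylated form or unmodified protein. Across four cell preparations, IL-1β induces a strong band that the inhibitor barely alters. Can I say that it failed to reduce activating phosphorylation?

Yes, provided the quantification supports what you see. Paired sites cause trouble when the antibody also binds protein carrying just one phosphate, because a molecule can then lose a phosphate and remain in the band. Your validation shows that binding needs both. Losing either would remove the signal, so your Western already measures the form you care about.

Go ahead with standard densitometry. Use exposures in the linear range, subtract local background, and divide each phospho band by its total p38 band. Within each preparation, divide the value for IL-1β plus inhibitor by the value for IL-1β alone. Average the four log ratios, calculate a 95% confidence interval, and convert back to fold changes. Show the unstimulated lanes too, so readers can see the induction.

If the interval excludes a reduction large enough to matter, report that the inhibitor did not appreciably lower doubly phosphorylated p38 at this concentration and time. If it is wide, describe the result as inconclusive and plan a larger repeat.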